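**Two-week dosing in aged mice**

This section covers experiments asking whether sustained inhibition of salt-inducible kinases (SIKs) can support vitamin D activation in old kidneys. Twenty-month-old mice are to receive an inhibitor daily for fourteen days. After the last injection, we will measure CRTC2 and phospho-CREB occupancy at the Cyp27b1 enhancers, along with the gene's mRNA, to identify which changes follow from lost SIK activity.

Build the study around SK-124, and collect serum for parathyroid hormone (PTH) as well as tissue. In young mice given one dose, YKL-05-099 elevates PTH, the likely driver of its severalfold increase in enhancer phospho-CREB. A simple treated-versus-control comparison would assign that increase to SIKs. SK-124 recruits CRTC2 and leaves both measures at baseline.

1. Give each inhibitor its own vehicle group, because formulation or handling could shift PTH.
2. On the first and last days, measure PTH at 0.5, 1 and 3 hours in drug and vehicle groups, and sample again at harvest. Results are mixed across laboratories, and age or repeated dosing could alter them.
3. Include YKL-05-099 and injected PTH as comparators, since changes confined to those two probably reflect the hormone.
4. Begin with chromatin harvests one hour after inhibitor and 30 minutes after PTH, whose phospho-CREB signal fades quickly. Collect inhibitor mRNA at three hours.
5. Assay FGF23 too, because single doses of both drugs raise it and it suppresses Cyp27b1.
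6. Assign to SIK inhibition only those changes also found in a treated group whose PTH matches its vehicle.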